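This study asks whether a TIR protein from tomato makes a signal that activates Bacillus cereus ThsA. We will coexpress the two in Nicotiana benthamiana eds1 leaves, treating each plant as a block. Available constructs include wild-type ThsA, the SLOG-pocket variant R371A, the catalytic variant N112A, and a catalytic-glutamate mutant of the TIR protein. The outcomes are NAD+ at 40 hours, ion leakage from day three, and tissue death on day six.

The primary contrast will compare wild-type ThsA plus active TIR with wild-type ThsA plus dead TIR, at a producer dose that neither depletes NAD+ nor kills alone. N112A will be the negative control for NADase activity.

R371A will not define the baseline. The SLOG domain appears to inhibit the enzyme as well as detect signal, and this substitution can make ThsA lethal by itself. Using it as the reference could conceal real activation.

We will first compare R371A alone with wild type alone within each plant, alongside N112A, empty vector and constitutively active SARM1. Immunoblots must show comparable ThsA levels. Greater NAD+ depletion than with unstimulated wild type will be classified as autoactivity, even if the tissue survives. We will call the variant signal-blind only if its basal activity is not raised and active TIR adds nothing. Readings near the assay floor will prompt a repeat at lower expression before we judge responsiveness. An N112A/R371A double mutant will test whether depletion and death require catalysis.

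We will not infer a mechanism, because heightened sensitivity to plant metabolites could also explain raised activity.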